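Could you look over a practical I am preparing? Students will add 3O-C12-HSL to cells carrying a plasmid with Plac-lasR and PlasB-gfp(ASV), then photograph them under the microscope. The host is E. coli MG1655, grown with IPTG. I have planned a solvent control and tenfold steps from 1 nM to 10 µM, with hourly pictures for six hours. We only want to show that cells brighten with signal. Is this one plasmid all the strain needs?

Yes, it should be. Plac-lasR can supply no detectable receptor activity in Pseudomonas aeruginosa, apparently through weak lac promoter activity. There you would use a ΔlasI host with chromosomal lasR intact unless complementation had been shown. Your host is E. coli with IPTG, where that promoter works, so run the practical as planned.

Your schedule gives GFP hours to accumulate, and your doses allow for 1 µM falling short of saturation. Results vary between labs, so rehearse once and check that treated cells outshine the solvent control.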